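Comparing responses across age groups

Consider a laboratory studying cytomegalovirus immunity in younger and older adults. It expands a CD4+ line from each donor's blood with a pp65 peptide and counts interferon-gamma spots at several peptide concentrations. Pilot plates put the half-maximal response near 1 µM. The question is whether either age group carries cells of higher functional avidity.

The customary analysis compares fitted EC50s, but these can overlook a sensitive minority within a polyclonal line. By calculation, giving one tenth of the responders a 1 nM midpoint while the rest stay at 1 µM lowers the EC50 by only a fifth. The dose producing 5% of maximum drops roughly fiftyfold.

The design should therefore favor the bottom of the curve. Using equally expanded lines, plate about 30,000 cells per well in duplicate and titrate from 10 µM to 10 pM, alongside several unstimulated wells. Define the endpoint in advance as the lowest concentration whose unsubtracted count is at least twice background. Compare age groups with a Mann–Whitney test, and give EC50 as a secondary measure.

Before attributing a difference to avidity, exclude response size, since twice as many responders can halve the endpoint. Backgrounds should be similar, and the low-dose tail should remain after each curve is normalized to its plateau. Support for this readout is limited, so repeat some titrations to establish whether tails are reproducible for this peptide.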